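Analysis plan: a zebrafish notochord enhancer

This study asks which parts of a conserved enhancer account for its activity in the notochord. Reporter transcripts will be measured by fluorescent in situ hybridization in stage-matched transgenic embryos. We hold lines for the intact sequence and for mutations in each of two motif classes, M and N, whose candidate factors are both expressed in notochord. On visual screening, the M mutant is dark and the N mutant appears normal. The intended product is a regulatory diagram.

The customary analysis would compare each mutant with the intact reporter, calling M activating and N nonfunctional. However, the same appearances would arise if M shielded the enhancer from repression through N. We will therefore generate an M/N double mutant and draw no connections until it is scored.

All four genotypes will share each staining batch. Notochord signal will be scored on its own and normalized to a co-hybridized reference transcript.

The primary contrast is double minus M mutant. It will be interpreted beside N mutant minus intact. A clear primary increase, with the other contrast flat or slightly negative, will be drawn as N inhibiting the enhancer and M inhibiting that repression, without excluding activation by M. Increases in both will be drawn as opposing activation and repression. Absent rescue, M will be provisionally activating, with untested repressors noted as an alternative.

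Expression spreading beyond the notochord will prompt a search for accidentally damaged repressor sites. Because precedent is limited, we assume no outcome. Nodes will carry motif names pending independent identification of the proteins.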